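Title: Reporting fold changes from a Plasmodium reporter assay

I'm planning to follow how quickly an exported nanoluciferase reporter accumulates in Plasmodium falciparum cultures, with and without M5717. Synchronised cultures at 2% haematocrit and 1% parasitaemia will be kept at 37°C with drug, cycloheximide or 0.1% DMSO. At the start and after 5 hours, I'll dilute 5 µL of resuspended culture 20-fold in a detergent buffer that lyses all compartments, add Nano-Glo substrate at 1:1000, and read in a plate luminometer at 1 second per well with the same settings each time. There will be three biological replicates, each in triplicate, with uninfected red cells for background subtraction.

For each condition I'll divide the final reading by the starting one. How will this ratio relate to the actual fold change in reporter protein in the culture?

After background subtraction, each reading is the amount of active reporter multiplied by a factor for light detected per molecule. That factor cancels in your ratio provided it is the same at both times, so the question is whether it could change as reporter accumulates.

Nanoluciferase needs no ATP or maturation step beyond folding, and its output is proportional to enzyme concentration over several orders of magnitude. Proportionality fails when there is enough enzyme to use up the substrate or enough light to saturate the detector. Your 5 µL sample holds roughly a million red cells, of which about ten thousand are infected. Even assuming a generous hundred thousand reporter molecules per parasite, that gives only roughly 20 pM enzyme in 100 µL. Substrate at 1:1000 is still around the micromolar range, so little will be consumed in the minutes needed to read a plate. Using less substrate than the standard recipe lowers the brightness of both readings by the same factor. This much enzyme should also sit within an ordinary luminometer's range, and a rise of a few fold is small compared with that range.

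The other influences are shared. Haemoglobin absorbs some of the blue light, but both samples contain essentially the same amount. Complete lysis makes the reporter equally accessible wherever it has been exported, and your instrument settings are fixed. With substrate prepared the same way and read after the same delay at the same temperature, the two time points are directly comparable.

The background-subtracted ratio will therefore be a good direct estimate of the fold change in total reporter protein, within replicate scatter. A threefold rise in light means about three times as much reporter, and a ratio near one, as you might see with cycloheximide, means little net accumulation over the 5 hours.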